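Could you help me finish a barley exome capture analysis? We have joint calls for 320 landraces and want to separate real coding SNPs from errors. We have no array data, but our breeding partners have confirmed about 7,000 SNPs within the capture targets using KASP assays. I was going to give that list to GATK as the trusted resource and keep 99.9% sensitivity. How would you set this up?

A SNP confirmed by KASP can still be poorly measured by capture reads, which may map ambiguously or show strand bias. Recalibration learns from your annotations at that position, so such sites teach it to accept artifacts. Requiring 99.9% of them to pass also drags the cutoff down, and adding good training sites does not lift that requirement.

1. Pull the KASP positions from your raw joint VCF with their annotations.
2. Exclude records with QD < 2, FS > 60, MQ < 40 or SOR > 3. This matters most. Check the limits against your distributions and count what remains.
3. Supply the remainder to VariantRecalibrator as both training and truth, with a prior of 13 for 95% confidence.
4. Model the unfiltered callset using QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Omit DP, since capture depth varies widely among targets.
5. Apply the 99.9% tranche.

Support for this approach is limited and indirect, so compare your SNPs with well-called ones from your deepest samples. Blurrier principal component clusters or faster linkage disequilibrium decay would justify trying a stricter tranche.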